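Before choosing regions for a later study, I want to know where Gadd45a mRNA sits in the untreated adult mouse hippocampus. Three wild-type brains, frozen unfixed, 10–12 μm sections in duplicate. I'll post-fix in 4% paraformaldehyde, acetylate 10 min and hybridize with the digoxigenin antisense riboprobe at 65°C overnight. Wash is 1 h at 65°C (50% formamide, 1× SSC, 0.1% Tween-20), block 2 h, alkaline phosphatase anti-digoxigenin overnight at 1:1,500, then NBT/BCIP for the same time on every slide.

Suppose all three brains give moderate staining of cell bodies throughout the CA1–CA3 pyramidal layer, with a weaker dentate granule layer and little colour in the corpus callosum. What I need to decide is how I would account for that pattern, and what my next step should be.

Let's start with what makes the purple deposit. It marks alkaline phosphatase activity, which could come from probe paired with Gadd45a mRNA, from probe or antibody stuck elsewhere, or from the tissue's own enzyme. Three matching brains won't separate these, because background is reproducible too.

The main worry is that tightly packed cell bodies concentrate any nonspecific binding, so dark neuronal layers beside pale white matter could appear without a specific signal. The corpus callosum therefore reassures us very little. The dentate is more informative: its granule cells are packed even more tightly than pyramidal cells, so if packing alone set the colour, we would expect it to be at least as dark. We have it weaker. Pyramidal cells do have more cytoplasm and RNA apiece, so some background remains possible, but it would have to supply most of a moderate signal to overturn our reading. After acetylation, hybridization at 65°C and an hour's hot wash in 50% formamide, that is the less likely explanation.

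What about endogenous phosphatase or antibody sticking? The hot formamide should inactivate much of the enzyme, and surviving activity would tend to outline vessels. With a two-hour block and antibody at 1:1,500, we have little reason to expect either source to favour pyramidal cell bodies.

So we would read the pattern as probable basal Gadd45a expression in CA1–CA3 pyramidal neurons, with a weaker signal in the dentate, without turning colour into copies per cell. Since the run has no negative control, our next step is to stain adjacent sections with antisense probe, a matched sense probe and no probe, all developed together. Knockout tissue, if available, or a second non-overlapping probe would test transcript identity more directly. If the negatives stay pale, we take the CA1–CA3 pyramidal layer forward for the later study.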